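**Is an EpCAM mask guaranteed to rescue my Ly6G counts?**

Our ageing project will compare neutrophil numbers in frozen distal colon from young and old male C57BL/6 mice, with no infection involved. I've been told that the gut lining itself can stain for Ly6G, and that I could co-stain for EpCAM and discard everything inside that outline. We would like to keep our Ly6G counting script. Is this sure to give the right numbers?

**Best answer**

No. Masking with EpCAM or E-cadherin is the first thing to try if you must have Ly6G-based counts, but it is untested and could miss neutrophils lying within the epithelium.

The problem itself is real. In young adult female BALB/c mice, distal colonocytes express Ly6G and stain strongly in healthy tissue, while proximal epithelium shows little or none. Counting that signal overstates infiltration. Whether your males of another strain do the same is unsettled, so allow for it in the design.

I would use neutrophil elastase as the identifying marker, which also lets you inspect Ly6G in the same run:

1. Make 10 µm cryosections of proximal and distal colon from both ages, including healthy young controls.
2. Give them 15 minutes in 4% paraformaldehyde, then 10 minutes in 0.3% Triton X-100/PBS, both at room temperature.
3. Follow with 1 hour of blocking in 3% BSA/PBS.
4. Leave conjugated elastase and Ly6G antibodies on overnight at 4 °C.
5. Rinse in PBS/0.1% Tween-20 and apply phalloidin for 30 minutes.
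6. Mount with DAPI and take confocal images.

Look first at healthy young distal colon, where neutrophils are scarce. If your mice share the pattern, you will see Ly6G along the epithelium with hardly any elastase-positive cells. That result rules out running your script on unmasked Ly6G there.

To try the mask, add EpCAM to a few sections from each age, exclude the area it covers, and compare the remaining Ly6G count with the elastase count in the whole field. Any elastase-positive cells under the mask are neutrophils your script would lose.

For the main comparison of young and old mice, adapt the script to the elastase channel and report those cells per mucosal area at matched distal positions.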